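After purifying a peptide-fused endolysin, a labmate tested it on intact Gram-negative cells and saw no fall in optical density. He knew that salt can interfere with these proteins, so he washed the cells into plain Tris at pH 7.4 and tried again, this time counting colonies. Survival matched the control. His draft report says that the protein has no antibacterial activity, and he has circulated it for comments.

Removing salt and counting survivors were sensible, but the conclusion goes beyond the data. Salt-free Tris can itself be an unfavorable setting. Changing the buffer at constant pH, or raising the pH by about half a unit, can uncover several logs of killing, sometimes only after hours. The reason is unclear, and no buffer is known to suit every fusion.

Before submitting, he should split washed cells, at roughly a million CFU/mL, among Tris at pH 7.4, Tris at 8.0, HEPES at 7.4 and HEPES at 8.0. All should be 20 mM, with pH checked at 37°C, and each needs an enzyme-free control containing matching storage buffer. Neutralized samples plated after 0, 1, 3, 6 and 12 hours at that temperature will give log10(control CFU/treated CFU) wherever the controls stay healthy.

If a condition reaches a preset one-log reduction in three separate cultures, the report should say "conditionally active," with practical usefulness still untested. If counts never fall, it should say "no detectable killing" and specify the conditions.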